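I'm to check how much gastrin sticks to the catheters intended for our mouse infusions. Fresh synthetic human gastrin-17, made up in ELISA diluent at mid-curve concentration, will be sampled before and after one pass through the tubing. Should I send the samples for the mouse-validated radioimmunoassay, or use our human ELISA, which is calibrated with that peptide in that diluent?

Detection limits would be the common worry, but starting mid-curve leaves room to see a loss. A human kit in a mouse project gives me more pause, since a narrow detector can overlook variants of its target. Primers based on one mycoplasma strain, for example, miss a divergent gene copy in field isolates. And a human gastrin ELISA can miss established hypergastrinaemia in mice, possibly through poor recognition, which is why null results on their sera need known high-gastrin controls.

But that requires the sample to differ from what the kit was validated on. My tubes will hold the calibrator peptide in its own diluent, with no mouse hormone and no serum background. Mouse controls would test nothing relevant. I'll use the human ELISA, run the paired samples in duplicate against its ordinary curve, and report the fraction lost.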